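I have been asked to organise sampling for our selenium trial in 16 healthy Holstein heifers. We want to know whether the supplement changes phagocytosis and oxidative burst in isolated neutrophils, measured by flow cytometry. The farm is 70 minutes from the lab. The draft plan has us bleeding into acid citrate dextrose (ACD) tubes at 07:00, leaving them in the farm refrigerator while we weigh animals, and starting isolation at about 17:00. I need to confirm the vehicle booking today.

Neutrophils begin to undergo apoptosis within hours of bleeding, even in chilled blood from healthy cattle. I can expect about nine in ten to be viable up to three hours, only about eight in ten at six, and a third or more to be apoptotic by twelve. After our ten-hour wait, I would be testing selenium on deteriorating cells, and neither ACD nor EDTA would prevent that.

Isolation therefore has to start by 10:00, three hours after the first tube. From 180 minutes I subtract 70 for driving, 20 for packing and handover, and 20 as a margin. That leaves 70 minutes for bleeding, so I will book a separate driver to leave at 08:20 while we stay to weigh. We will alternate supplemented and control heifers and record each tube's delay.

The three-hour limit rests on few animals, so I will first process paired tubes immediately and at our longest delay. I will count how many preparations have at least 80% of their neutrophils negative for both annexin V and propidium iodide.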